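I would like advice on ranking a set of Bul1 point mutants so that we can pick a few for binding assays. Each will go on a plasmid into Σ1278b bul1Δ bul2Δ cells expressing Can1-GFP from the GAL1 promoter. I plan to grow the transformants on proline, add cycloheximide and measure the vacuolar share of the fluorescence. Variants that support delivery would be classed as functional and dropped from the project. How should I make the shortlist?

Your ranking works only if delivery depends on Bul1, so run the assay on ammonium without Can1 substrates. There, cycloheximide-induced Can1 endocytosis requires Bul1/2 and does not require Art1. Limited evidence suggests that proline-grown cells manage without either, in which case a dead variant would look functional and you would discard your best candidates.

1. Prepare minimal medium at pH 6.1 with 10 mM ammonium sulfate and 2–3% galactose. Omit arginine, which would bypass your variants mainly through Art1, and also lysine and histidine, which may open the site for Art1. Pick markers that allow this.
2. Check that the reporter is wild-type Can1. The E184Q form would provide another bypass through Art1.
3. Include empty vector and normal BUL1 in your host. Run wild-type, art1Δ and triple-deletion cells alongside as references.
4. Grow at 29 °C, add 3% glucose for an hour, and divide each culture. Give one portion 50 µg/mL cycloheximide and image both after three hours.
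5. For each transformant, subtract the untreated vacuolar share from the treated share, and call the difference D. Calculate rescue as (D of variant − D of empty vector) / (D of normal BUL1 − D of empty vector). A value near one means full function, and a value near zero means little or none.
6. For poor rescuers, blot for Can1 ubiquitin conjugates 30 minutes into treatment, and check Bul1 abundance. Give a separate sample 5 mM arginine to show that the cells can still internalize Can1.
7. Verify the stimulus through slowed Npr1 migration, which cycloheximide produces even on ammonium. Rapamycin at 200 ng/mL, added 15 minutes after the drug, suppresses it.

Take forward the variants that accumulate normally but restore little ubiquitylation or delivery, and list them as defective in the cycloheximide response on ammonium without Can1 substrates.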